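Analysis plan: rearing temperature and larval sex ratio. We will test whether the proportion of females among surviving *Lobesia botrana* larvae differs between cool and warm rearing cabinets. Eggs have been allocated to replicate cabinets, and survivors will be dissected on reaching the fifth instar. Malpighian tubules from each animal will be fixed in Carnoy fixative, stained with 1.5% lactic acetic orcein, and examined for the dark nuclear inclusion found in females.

Sampling falls in the fifth instar, when the W body of this species can be tiny or invisible in highly polyploid nuclei, despite being distinct two instars earlier. Treating negative slides as male could thus create an apparent shortage of females.

Gonads, inspected at dissection, will therefore be the primary determination of sex. Where they cannot be identified, a body seen consistently across many nuclei will count as female, regardless of size. Remaining animals will be classed as undetermined and kept in the denominator, since excluding them would selectively remove males.

For each temperature, we will report bounds of F/N and (F+U)/N, where F is the number of females, U the number undetermined and N the total. A temperature effect will be claimed only if it holds across those bounds.

Because no miss rate is established, a blinded reader will score slides from gonad-confirmed animals. Sensitivity, s, will be the proportion of confirmed females scored positive in each treatment. Provided no confirmed male scores positive, slide positives divided by (N × s) will give a secondary estimate. Closeness to 1:1 will not count as validation.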